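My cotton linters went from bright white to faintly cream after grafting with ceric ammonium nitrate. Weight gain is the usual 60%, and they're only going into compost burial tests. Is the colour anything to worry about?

No, a faint cream colour is normal after ceric grafting, and with your usual 60% weight gain there is no reason to repeat the batch. The tint most likely comes from traces of cerium held on the fibre, perhaps with slight oxidation of the cellulose or yellowing during drying. It takes very little to show against bright white linters.

If they have had your normal wash and homopolymer extraction, go ahead with the burial tests. Record the starting dry weights, bury ungrafted linters alongside to confirm that the compost is active, and keep an unburied grafted portion so that you don't later mistake the cream colour for degradation.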